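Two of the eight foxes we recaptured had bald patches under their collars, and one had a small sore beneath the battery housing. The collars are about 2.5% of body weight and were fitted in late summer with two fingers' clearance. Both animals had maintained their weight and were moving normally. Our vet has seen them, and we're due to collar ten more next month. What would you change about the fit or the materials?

I'd start with the battery housing, since a sore there suggests a pressure point or rubbing where the weight hangs. Ask the manufacturer for a rounded, lower-profile housing curved to the neck, with no exposed seams, bolts or potting edges inside. Use smooth, flexible, non-absorbent belting with rounded edges, and avoid fabric or open-cell padding, which holds water and grit. Although 2.5% is within usual guidance, a smaller battery would help if you can spare some fixes.

Next, check the fit against your recapture notes. Broad hair loss with a collar that swings suggests looseness, while an indentation or moist sore suggests tightness. Winter coat, weight gain and growth in youngsters can all tighten a late summer fit. Record neck and collar circumferences, standardise the two fingers with a spacer, and check that the collar turns but cannot pass over the head or admit a forefoot. Flex the head down to see whether the housing digs in.

Some hair wear is common, but I wouldn't accept broken skin, even with normal weight and movement. Agree removal criteria with your vet, add a drop-off or weak link, and use baited cameras to inspect the foxes still collared. If possible, fit three modified collars first and review them after two to four weeks. If the housing can't be improved in time, switch models or delay.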